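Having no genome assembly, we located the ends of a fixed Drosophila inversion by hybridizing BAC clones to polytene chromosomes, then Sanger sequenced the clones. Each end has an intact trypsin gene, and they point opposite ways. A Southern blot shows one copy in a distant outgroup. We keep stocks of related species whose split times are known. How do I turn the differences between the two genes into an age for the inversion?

Start with your stocks, because those differences may predate the inversion. A break between older tandem trypsins would leave this same arrangement, and your blot cannot exclude duplication after the outgroup diverged.

Score each species by chromosome banding or junction PCR. Place the inversion between the carriers' common ancestor and their split from the closest noncarriers. Then divide corrected synonymous divergence by 0.022 to date the duplication in millions of years. Barring later gene conversion, treat that as a rough ceiling, unless it fits your interval and the clones reveal the shared spacer and gene fragments typical of staggered breaks.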